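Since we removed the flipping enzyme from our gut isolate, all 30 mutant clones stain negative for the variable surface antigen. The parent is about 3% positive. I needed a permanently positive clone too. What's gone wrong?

Probably nothing. Removing the enzyme freezes each cell in whichever orientation it had, and about 97% of yours started off. Even with 30 independent clones, you'd get no positives about 40% of the time, and more often if they share one integrant.

Check a few by orientation PCR, with the parent as a control. If they're off, keep them as your locked negatives. If any are on but don't stain, check whether the deletion damaged the promoter or neighbouring antigen genes.

To get the positive, I'd put the enzyme back temporarily in one locked negative on a curable replicating plasmid, ideally inducible, and let switching resume. Plasmid expression can even out the bias, giving far more than 3% positives. That isn't assured in your isolate, so check by staining or orientation PCR, and passage longer or adjust expression if positives are scarce. Then cure it by passaging without antibiotic, plate for single colonies, and screen antibiotic-sensitive ones by PCR or colony immunoblot.

At 10% positive, about 30 independent clones give a 95% chance of one. If it stays at 3% you'd need about 100, so screen 200 to 300, or first enrich live positive cells with your antibody by magnetic beads or sorting.

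If you have no curable vector, enrich positives from the parent and repeat the deletion, checking that the integrants are still mostly on, or install the on orientation directly in your mutant by allelic exchange.

Confirm by PCR that the plasmid and enzyme gene are gone, and that the final clone stays positive over several passages. Check any other loci the enzyme flips so that your pair differs only at this one.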